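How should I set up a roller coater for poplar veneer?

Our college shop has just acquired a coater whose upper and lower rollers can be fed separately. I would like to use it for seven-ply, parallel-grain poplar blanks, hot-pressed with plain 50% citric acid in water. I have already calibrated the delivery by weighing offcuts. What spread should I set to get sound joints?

Feed only the upper roller, at 134 g/m² of solution, and keep the lower one clean. Each joint needs coated wood against bare wood. Running both rollers puts two coatings together, which can cause severe delamination.

Coat six sheets, dry them for six hours at 60 °C, and stack them coated side up under an untreated seventh. Press at 180 °C in stages peaking at 3 MPa.

The evidence against double coating is qualitative, so shear-test trial blanks with one-sided, split and doubled doses on your own equipment.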